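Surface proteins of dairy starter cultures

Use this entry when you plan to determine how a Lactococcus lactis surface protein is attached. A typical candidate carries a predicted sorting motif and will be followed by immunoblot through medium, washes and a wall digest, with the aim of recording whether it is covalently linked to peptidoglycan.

1. Culture the parent alongside a mutant lacking all its sortases. This is the essential control: mostly monomeric EbpC in growing, sortase-free Enterococcus faecalis OG1RF appears in wall digests but not in medium or mild washes. That misleading pattern is a reason to check lactococci too.
2. Keep both media, because unanchored protein may be shed.
3. Expose separate cell portions to 0.5% SDS for 90 minutes at 25 °C, 1 M LiCl for one hour at 42 °C, and buffer alone. One wash may release what another misses.
4. Digest another portion with mutanolysin, using 0.5 M sucrose to limit bursting and protease inhibitors to limit degradation.
5. Blot everything together at equal optical density times culture volume, so the strains are comparable.
6. Probe a known washable protein and a cytoplasmic marker, since failed washes or lysis distort the result. Remedy either first.
7. Record sortase-dependent anchoring when signal moves, even partly, into the mutant's medium or washes. For a digest-only protein in both strains, record tight cell association with release on wall digestion.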